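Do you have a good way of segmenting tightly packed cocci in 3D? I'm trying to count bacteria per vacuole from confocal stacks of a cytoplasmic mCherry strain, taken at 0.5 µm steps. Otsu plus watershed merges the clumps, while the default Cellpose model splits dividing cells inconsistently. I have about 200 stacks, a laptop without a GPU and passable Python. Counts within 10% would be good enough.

I'd detect cell centres with a 3D Laplacian of Gaussian (LoG) filter. Counting doesn't require outlines, and this runs comfortably on a laptop.

1. Crop each vacuole. Blurring and thresholding should give usable masks, since merged clumps are now what you want.
2. Convert to float and run scipy.ndimage.gaussian_laplace, negating the result so cells become peaks. Start with sigma equal to the cell radius divided by 1.7. For 1 µm cocci, try 0.3 µm in xy and 0.5 µm in z to allow for axial blur, converting each to voxels.
3. Find centres with skimage.feature.peak_local_max, setting exclude_border=False to keep cells in the end slices. Scale the threshold to each vacuole's brightness.
4. Convert the coordinates to microns, discard the weaker of any two peaks closer than about 0.6 cell diameters, and count per mask. This gives you a consistent rule for when a dividing cell becomes two.
5. Hand-count about 20 vacuoles in napari, covering all sizes and conditions. Tune on half, check the rest against your 10% target, then batch with fixed settings.

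Overlay the points on the images as you tune. Several points per cell mean sigma is too small, one point between neighbours means it's too large, and missed deep cells suggest you need a lower threshold or depth correction. For a quick trial without code, use the LoG detector in Fiji's TrackMate.

If the densest vacuoles show no intensity dips between cells, divide their background-subtracted total mCherry by the median for isolated cells at similar depth. This needs unsaturated images and similar expression, so check it on countable vacuoles. StarDist 3D is better if you later need shapes, but means annotating training data and ideally using a Colab GPU.

Your 0.5 µm steps are marginal for 1 µm cells, so check xz views for missed vertical pairs, and use 0.2 to 0.25 µm for future stacks.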